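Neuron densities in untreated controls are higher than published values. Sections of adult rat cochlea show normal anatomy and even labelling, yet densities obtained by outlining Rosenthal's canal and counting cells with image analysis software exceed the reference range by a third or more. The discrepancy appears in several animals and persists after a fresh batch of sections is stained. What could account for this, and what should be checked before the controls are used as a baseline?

The most likely cause is software overcounting, either by including satellite and Schwann cells or by splitting neurons. Restaining would fix neither. Count five or six of the same outlines by hand, blind, and inspect the detection overlay. If the software runs high, adjust its threshold, minimum size and separation until it agrees within about 10% on fresh sections. If you use ImageJ's ITCN plug-in and it has no threshold field, it probably runs at 0.0 and accepts faint peaks as cells, so switch to the adjustable UC Santa Barbara version.

If the counts agree, check the area. Verify the calibration with a stage micrometer, since underestimating length by 13% inflates density by about a third. Then check that outlines follow the bony wall of Rosenthal's canal, because tracing tightly around the neurons also raises density.

If both are sound, compare methods with the reference. Thicker sections contain more profiles, counting every soma gives more than counting only those with a nucleus or nucleolus, and paraffin shrinks tissue more than resin or frozen sectioning. Recount a few sections by the published rule, matching cochlear turn, and use an Abercrombie correction for an approximate comparison across thicknesses.

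Once counts, scale and outlines are verified, the controls are a valid baseline for identically processed ears, even if an offset from the literature remains. If you need absolute neuron numbers, use disector-based stereology.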